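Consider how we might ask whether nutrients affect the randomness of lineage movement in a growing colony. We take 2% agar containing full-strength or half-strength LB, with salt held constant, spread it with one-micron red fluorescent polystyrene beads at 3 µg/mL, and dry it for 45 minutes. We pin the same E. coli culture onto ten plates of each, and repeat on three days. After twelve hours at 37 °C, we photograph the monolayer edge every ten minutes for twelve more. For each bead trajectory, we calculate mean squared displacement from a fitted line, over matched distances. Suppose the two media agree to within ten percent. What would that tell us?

We might worry that richer medium moves the front faster, so that beads wander farther between photographs. But we compare paths over matched distances, so speed alone drops out, leaving the sideways wandering per step of advance. Salt, agar, beads and drying are shared, and thirty plates per medium across three days should reveal a substantial difference. We have tested only a twofold change in a rich medium, so starvation remains a separate question. Within that range, we can take the agreement at face value: halving the nutrients changes the randomness of lineage movement at the colony edge, as traced by beads, by little or nothing.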